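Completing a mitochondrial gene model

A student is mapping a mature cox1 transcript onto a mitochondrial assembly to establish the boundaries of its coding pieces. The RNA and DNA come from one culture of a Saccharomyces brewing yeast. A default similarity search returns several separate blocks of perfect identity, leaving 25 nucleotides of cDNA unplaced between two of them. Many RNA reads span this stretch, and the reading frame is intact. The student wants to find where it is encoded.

The natural first move is to search again with a smaller word size for a short, overlooked exon, and here that is correct.

The same symptom needs more caution in diplonemid mitochondria. Their trans-spliced modules often end in dense clusters of A-to-I and C-to-U edits, which truncate alignments and mimic missing pieces. There, one first extends both neighbours into their genomic flanks while allowing those substitutions. This material, however, comes from Saccharomyces, whose mitochondrial messages do not undergo such editing. Its exons should match the DNA as written, and a 25-base exon can simply fall below the default seed length or reporting threshold.

Extract the genomic interval between the two neighbouring blocks, since yeast cox1 exons are joined in cis and lie in order. Search it for the unplaced sequence using exact matching or settings for short queries. Check that the hit lies on the same strand and that the joined exons reproduce the cDNA, then annotate the exon. If nothing matches, search the raw DNA reads for sequence omitted from the assembly.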